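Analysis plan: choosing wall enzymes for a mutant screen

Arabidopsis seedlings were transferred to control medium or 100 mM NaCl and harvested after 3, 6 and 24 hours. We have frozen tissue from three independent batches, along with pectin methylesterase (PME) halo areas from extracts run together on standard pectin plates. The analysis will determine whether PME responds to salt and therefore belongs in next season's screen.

We will not exclude PME because halos match. Salt appears to stimulate existing enzyme without increasing its amount, and a common plate erases that ionic difference.

We will extract with 500 mM KCl, omitting NaCl, and divide each extract between gels with and without 100 mM added NaCl, matching protein and buffer volume. We will also dot-blot wall extracts from both seedling groups with 2F4, an antibody against de-esterified pectin. If salt enlarges halos and strengthens the wall signal, PME enters the screen, although activation inside the plant remains an inference.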